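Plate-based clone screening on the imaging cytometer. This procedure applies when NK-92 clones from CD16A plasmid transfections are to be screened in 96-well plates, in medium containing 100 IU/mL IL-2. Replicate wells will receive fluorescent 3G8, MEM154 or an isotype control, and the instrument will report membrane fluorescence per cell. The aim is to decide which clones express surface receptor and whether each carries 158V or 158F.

1. Sequence each candidate clone's cDNA to identify residue 158. MEM154 stains these transfectants faintly even when they carry V and resolves the variants poorly, so a dim well does not demonstrate F.
2. Score surface receptor from the 3G8 wells against the isotype wells. This antibody recognises both forms and supplies the protein evidence that sequencing lacks.
3. Do not count on longer exposures or brighter dyes, since stronger detection has not been shown to rescue typing.
4. Keep the 3G8-positive clones and name each according to its sequence.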